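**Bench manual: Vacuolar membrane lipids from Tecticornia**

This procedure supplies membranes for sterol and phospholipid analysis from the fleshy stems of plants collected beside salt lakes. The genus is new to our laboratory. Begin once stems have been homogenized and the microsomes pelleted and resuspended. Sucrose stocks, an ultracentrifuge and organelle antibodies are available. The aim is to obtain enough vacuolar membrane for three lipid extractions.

1. Centrifuge a trial portion through continuous 20–45% (w/w) sucrose for 14 hours at 100,000 × g, keeping it at 4°C. Simply skimming above 22% risks losing most tonoplast, which in Salicornia bigelovii lies near 26–31%.
2. Blot twelve fractions for V-ATPase and determine their densities by refractometry, since that estimate may not hold for Tecticornia.
3. Probe for other organelles, whose lipids would distort the analysis.
4. Enclose the V-ATPase peak between two sucrose concentrations in subsequent runs. Extract their interface, because tonoplast accumulates there.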